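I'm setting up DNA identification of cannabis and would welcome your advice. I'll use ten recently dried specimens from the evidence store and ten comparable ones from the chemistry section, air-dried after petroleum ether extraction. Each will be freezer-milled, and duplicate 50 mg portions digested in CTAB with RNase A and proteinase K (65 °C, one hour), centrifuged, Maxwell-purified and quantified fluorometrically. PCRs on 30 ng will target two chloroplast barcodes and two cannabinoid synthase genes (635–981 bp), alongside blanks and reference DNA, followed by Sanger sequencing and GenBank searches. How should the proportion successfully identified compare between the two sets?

Let's draw the two sets side by side and mark what differs. The obvious difference is the solvent, so could it have removed or damaged the DNA? Petroleum ether is a mixture of unreactive alkanes that dissolves cannabinoids, terpenes and waxes. DNA is highly charged and essentially insoluble in it, so it stays in the tissue, where dryness limits both nucleases and hydrolysis. As a rough estimate, 50 mg should yield hundreds of nanograms to several micrograms, and we need 120 ng for four reactions. We would have to lose most of that, or break nearly every copy within our 635–981 bp targets, and this solvent offers no plausible route to either.

Next we ask whether equal inputs really make the sets equivalent. Removing resin leaves slightly more cellular material per 50 mg, but loading 30 ng cancels that. It doesn't cancel differences in inhibitors or fragment length, which fluorometry reveals poorly. However, CTAB and Maxwell purification should clean both sets adequately, and air-drying involves little that would fragment DNA. Strong heating or long, damp storage could matter, but nothing you describe suggests either. With roughly 35,000 haploid genomes per reaction, and more copies of the chloroplast targets, we have a wide margin.

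Finally, the specimens may differ in chemotype, so one synthase gene could be absent, divergent or give mixed reads from related copies. That could cost us a locus in either set, but rarely an identification, because the other synthase and both barcodes remain. We should therefore score identification per specimen and record individual loci separately.

So we should expect essentially the same proportion identified in both sets, at or near ten out of ten. The petroleum ether residues should be suitable starting material, and you can run the plan as written.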